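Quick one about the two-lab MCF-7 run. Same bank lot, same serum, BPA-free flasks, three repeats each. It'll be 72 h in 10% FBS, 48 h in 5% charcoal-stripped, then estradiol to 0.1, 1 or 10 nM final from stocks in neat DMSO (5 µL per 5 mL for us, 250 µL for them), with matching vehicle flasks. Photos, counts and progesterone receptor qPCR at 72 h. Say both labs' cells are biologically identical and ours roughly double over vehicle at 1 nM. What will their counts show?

With identical cells and the same final estradiol, I'd expect the same doubling unless something else differs, so I'm looking at the addition volumes. Your 5 µL in 5 mL gives 0.1% DMSO. Their 250 µL gives about 5%, fifty times as much, and it stays on the cells for 72 hours.

Is that enough to matter? MCF-7 cells generally tolerate 0.1% well, but growth starts to suffer at roughly 1%. Five percent is about 0.7 M, enough to disturb membranes, arrest the cell cycle and kill a substantial share of cells over three days. Cells already slowed by charcoal-stripped serum are unlikely to cope any better, and I can't see estradiol overriding that injury.

I then ask whether the matching vehicle flasks rescue the comparison. They would if DMSO just removed a fixed fraction of cells and left the rest responding normally. But a twofold gain requires the treated cells to divide, and arrested or dying cells can't deliver it. Normalising to an equally damaged control would simply make their cells look unresponsive to estrogen, consistently across all three repeats.

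So I expect their counts to be low in every flask, well below your vehicle counts and probably at or below the number present at dosing. The ratio to vehicle should be near one at 0.1, 1 and 10 nM, with no doubling. Their photos should show sparse, rounded or detaching cells, including in the vehicle flasks, and progesterone receptor induction will probably be blunted or unreliable. Before the run, I'd have them make stocks fifty times more concentrated, at 0.1, 1 and 10 µM, and add 5 µL per 5 mL as you do. They should then see roughly your doubling at 1 nM.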